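Many processes deliver less when driven too hard. Ketones in river organic matter, for example, can be detected by converting them into amines. A middling reagent dose works best, while a great surplus performs nearly as poorly as a shortage. The reason is unknown.

Likewise, adding peracetic acid to the coating used for mass spectrometry of tissue improves salicylate detection only over a narrow range. Above it, signal collapses, probably partly through uneven crystallisation. Neither response levels off harmlessly.

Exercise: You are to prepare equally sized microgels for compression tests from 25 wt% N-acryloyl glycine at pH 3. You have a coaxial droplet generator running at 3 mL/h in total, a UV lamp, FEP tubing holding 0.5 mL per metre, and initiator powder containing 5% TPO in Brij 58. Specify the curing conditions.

Solution: The open choice is again a dose, where a surplus added for safety may reduce usable product. Powder replaces the reagent or acid, and well-matched beads replace signal. As little as 0.1 wt% scatters their sizes, probably because the surfactant making up most of the powder disrupts steady dripping.

Choose the smallest loading that gels reliably. Without film data, begin at 0.001 wt%, which cures this concentrated monomer in about 20 minutes. Mix 10 mg of powder into 10 g of water, and use 10 mg per gram of feed. Illuminate two metres of tubing, since 1 mL at 3 mL/h gives 20 minutes, and lengthen it if FTIR shows incomplete conversion.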